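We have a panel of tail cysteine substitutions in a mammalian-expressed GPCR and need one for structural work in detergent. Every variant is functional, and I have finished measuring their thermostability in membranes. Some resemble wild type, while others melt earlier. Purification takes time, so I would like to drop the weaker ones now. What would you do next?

Purify every variant and wild type at small scale into your final detergent before dropping any. With ligand and cholesteryl hemisuccinate matched, heat them near 40 °C and rank by the fraction of background-subtracted activity retained. Membranes can conceal the cost of losing palmitate, and your early melters may be almost as stable as wild type once purified. Evidence for such reversals is limited, but this checks your receptor directly. Identify the acylated cysteine by tandem mass spectrometry of unreduced peptides (+238.23 Da) and preserve it, since melting temperatures cannot locate it.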